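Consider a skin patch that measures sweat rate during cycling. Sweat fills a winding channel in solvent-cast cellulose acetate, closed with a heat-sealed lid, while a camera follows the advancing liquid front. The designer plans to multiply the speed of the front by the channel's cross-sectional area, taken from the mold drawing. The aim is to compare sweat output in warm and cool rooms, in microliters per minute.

The calculation needs the area of the sealed channel. If sealing halves that area, the front travels twice as fast and the reported sweat rate doubles.

Such losses occur in poly(vinyl acetate) reinforced with cellulose nanocrystals. Its cast 100 µm channels lose half or more of their depth through soaking and thermal bonding, unless the dried film is first pressed on its mold at 90 °C for one hour. Whether heat-sealed cellulose acetate suffers likewise has to be tested.

Cast channels at the patch's intended width. Press half the film on its mold between PTFE sheets, bearing in mind that this polymer may need a different temperature. Record the depth of each half, then put both through identical wetting and sealing steps. Compare three cross-sections per half with the starting depths.

If unpressed channels hold their depth, casting is adequate for bench prototypes. Otherwise adopt pressing, and reduce the width if pressed channels sag too. Calibrate the chosen patch with a syringe pump, and use its measured volume per millimeter to calculate sweat rate.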